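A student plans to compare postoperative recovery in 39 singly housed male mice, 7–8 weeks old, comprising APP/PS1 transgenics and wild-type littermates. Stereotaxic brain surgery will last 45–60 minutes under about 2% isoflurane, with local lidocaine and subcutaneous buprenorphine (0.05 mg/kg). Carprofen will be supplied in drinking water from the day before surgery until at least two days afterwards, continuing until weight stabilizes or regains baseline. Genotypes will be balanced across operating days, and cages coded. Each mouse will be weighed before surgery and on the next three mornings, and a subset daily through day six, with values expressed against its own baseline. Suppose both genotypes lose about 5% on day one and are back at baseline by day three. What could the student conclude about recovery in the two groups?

The obvious reading is that both genotypes recover equally well and are over the surgery by day three. Balanced operating days, coded cages and individual baselines make the comparison a fair one.

But does normal weight mean a recovered mouse? It would have to be true that the other effects of surgery end when weight returns, and there is little reason to assume that. A 5% loss is only a gram or so, much of it water and gut contents, which a day or two of eating and drinking can replace. These mice are also still growing, and carprofen supports feeding over the days being measured. A mouse could therefore regain baseline while moving less, nesting poorly or sleeping abnormally, and the genotypes could differ in any of these with identical weight curves.

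The student can conclude that weight loss and regain were similar under this analgesic regimen, but cannot claim complete or equal recovery. That would need more sensitive measures, such as dark-phase activity, burrowing or nest building, recorded before surgery and through at least day six.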